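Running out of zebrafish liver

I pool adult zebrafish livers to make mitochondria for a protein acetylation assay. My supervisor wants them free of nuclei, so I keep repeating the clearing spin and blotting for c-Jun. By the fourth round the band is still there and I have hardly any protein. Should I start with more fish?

Check histone H3 before using more animals. In human HepG2 cells, c-Jun and Jun-D occupy mitochondria as well as nuclei, so spinning cannot clear them. Zebrafish liver may or may not do the same, but c-Jun alone cannot demonstrate contamination. After one clearing spin, compare equal protein from your nuclear and mitochondrial fractions. If H3 is strong in the former and essentially missing from the latter on long exposure, with VDAC1 enriched and tubulin faint, use that prep despite its c-Jun. Spin again only for clear H3.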